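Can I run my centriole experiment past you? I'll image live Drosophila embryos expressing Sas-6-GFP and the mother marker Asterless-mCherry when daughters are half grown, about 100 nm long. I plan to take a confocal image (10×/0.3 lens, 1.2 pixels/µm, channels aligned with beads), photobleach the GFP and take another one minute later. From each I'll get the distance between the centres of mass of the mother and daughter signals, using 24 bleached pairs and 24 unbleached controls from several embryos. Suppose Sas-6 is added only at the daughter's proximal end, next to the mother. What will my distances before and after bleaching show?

Ideally, bleaching would leave only new, proximal Sas-6 visible, moving the GFP centre towards the mother. For a 100 nm daughter, I'd estimate a shift of roughly 30 to 50 nm. If I imagine getting the wrong answer despite good controls, I suspect the position measurement first.

Your pixels are about 830 nm wide, and a 0.3 NA lens blurs each spot to roughly 900 nm. Mother and daughter will merge, and the shift is about a twentieth of a pixel. Centroids can beat the resolution limit, but they need plenty of photons and adequate sampling. Here a dim, undersampled spot sits on cytoplasmic background, collected through a lens that gathers little light. I'd roughly expect errors of 100 nm or more, especially after bleaching. Bright beads would align well without revealing this.

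Would averaging 24 pairs rescue it? Distances cannot be negative, so position noise inflates their mean. One minute of recovery gives a much dimmer spot and therefore more inflation, while the unbleached controls stay bright and look stable.

I expect your distances to be dominated by localisation error, with no reliable decrease after bleaching. They may well increase, falsely suggesting distal addition, and some recovered spots may be undetectable. Use a roughly 1.4 NA objective with 40 to 60 nm pixels, ideally with Airyscan or structured illumination, and acquire both channels near-simultaneously. Then check precision on unbleached pairs imaged at the same low GFP signal as the recovered ones.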